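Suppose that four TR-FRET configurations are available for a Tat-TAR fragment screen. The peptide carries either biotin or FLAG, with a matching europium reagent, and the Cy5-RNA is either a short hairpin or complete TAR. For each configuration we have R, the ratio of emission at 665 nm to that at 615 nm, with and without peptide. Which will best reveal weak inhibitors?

Write R ≈ B + S + N, for background, site-specific signal and nonspecific signal. Omitting peptide gives B, leaving S and N unresolved. Blocking a fraction f of specific binding gives apparent inhibition fS/(S + N), so N adds brightness while hiding inhibitors.

Therefore, estimate S from the drop with saturating unlabeled wild-type competitor, confirm that labeled binding-site mutants approach B, and favor high S/(S + N). Streptavidin and longer RNA can inflate N, which favors FLAG with short RNA. Evidence across buffers is lacking, so measure this in yours.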